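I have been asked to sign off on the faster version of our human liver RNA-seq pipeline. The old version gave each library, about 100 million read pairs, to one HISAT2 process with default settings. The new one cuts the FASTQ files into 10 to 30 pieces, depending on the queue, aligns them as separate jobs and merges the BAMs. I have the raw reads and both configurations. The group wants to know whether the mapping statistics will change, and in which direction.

Normally I would compare overall alignment rates, but that number barely responds when reads move from multimapped to unique. HISAT2 reuses splice sites learned from earlier reads, and these appear mainly to offer extra placements. Each piece learns fewer sites, so some ambiguous reads will come back with only one location.

I should therefore expect roughly a tenth fewer secondary alignments and a percent or two more unique reads, with alignment rate rising by under 0.1 percentage point. Those sizes rest on limited evidence, and the mechanism is inferred, so I need my own numbers.

I will align one typical library whole, in 10 pieces and in 30. For unique reads and secondary alignments, I will calculate 100 × (merged − unsplit) / unsplit. Then I will match unique reads by name and mate, count changes of chromosome or position, and compare mismatch rates. A reversed or much larger shift will need investigating.

My sign-off must not call the extra unique reads an improvement. I will also ask for a small, fixed number of pieces.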